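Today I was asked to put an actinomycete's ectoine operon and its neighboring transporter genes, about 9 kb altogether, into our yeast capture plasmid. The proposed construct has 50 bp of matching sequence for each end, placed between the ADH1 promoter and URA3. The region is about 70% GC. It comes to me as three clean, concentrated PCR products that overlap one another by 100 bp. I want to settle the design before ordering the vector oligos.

Checking the four junctions matters most: each overlap must be unique and correctly oriented, so that the pieces can form only one circle. If they pass, I will order the 50 bp hooks as proposed.

I would be more cautious if I were fishing this region out of total chromosomal DNA. Hooks that short can come up empty there, and I would build kilobase arms on either side of the whole URA3 cassette. My material is amplified, though, so the yeast will receive plenty of exactly the right ends. Short overlaps are normally ample for that.

I will insert the hooks, cut between them, and transform about 0.1 µg of vector with a severalfold molar excess of each product. The plates will select for the backbone marker and contain 1 mg/ml 5-fluoroorotic acid to eliminate reclosed plasmid. Then I will test every junction by PCR, recover a few candidates, and sequence them completely, because amplification may have introduced errors.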